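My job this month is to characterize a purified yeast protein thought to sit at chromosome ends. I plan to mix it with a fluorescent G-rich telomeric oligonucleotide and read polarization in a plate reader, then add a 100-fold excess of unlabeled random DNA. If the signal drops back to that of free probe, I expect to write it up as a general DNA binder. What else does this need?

A quick verdict from that one well could call a selective protein nonspecific. In vitro, the herpesvirus 6B protein U94 loses its gel shift to that much random DNA, yet on a sensor chip, under different conditions, it shows no detectable binding to a scrambled strand and favors the C-rich strand about 100-fold over the G-rich one. My protein and instrument differ, so that is a reason to check. I will titrate protein against each strand, the duplex and scrambled controls of matching length and composition, and compare dissociation constants before classifying it.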